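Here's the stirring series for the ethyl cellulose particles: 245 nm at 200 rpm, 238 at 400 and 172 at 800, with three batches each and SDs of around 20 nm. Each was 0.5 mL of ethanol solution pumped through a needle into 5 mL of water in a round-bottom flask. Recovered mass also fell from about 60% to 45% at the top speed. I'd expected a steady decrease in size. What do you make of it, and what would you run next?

My best bet is that mixing only got much faster at 800 rpm, making smaller particles, which are harder to recover if you pellet them. The 200 and 400 rpm results are indistinguishable with that scatter, and needle height could explain the plateau. Feed released at the surface probably lingers there until stirring is vigorous, whereas falling drops plunge into the circulation.

You may also be losing the larger particles, since size and recovery fell together. A deep vortex can throw polymer onto the wall or aggregate it at the air surface.

I'd run these next:

1. Repeat 400 and 800 rpm and add 600, in triplicate at your usual needle position, measuring size before any workup. If the gap only appears afterwards, the workup is responsible.
2. Find the missing mass in those batches. Dry and weigh the product, any supernatant or filter residue, and an ethanol rinse of the flask, bar and needle, pooling replicates if needed. Extra deposits at 800 suggest aggregation or splashing, while extra polymer in the supernatant suggests fines that need a harder spin.
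3. At those speeds, compare size and recovery with the tip 0, 2 and 3.5 cm above the liquid. A few centimetres of fall can rival doubling the speed, though it may not help with weak stirring or a continuous stream.
4. Watch the needle at 800 rpm. The vortex may uncover a submerged tip or lengthen the fall, so clamp it off-centre. If the bar rattles, switch to a flat-bottomed vial.

If the crude suspension is still about 170 nm without extra deposits, believe the mixing effect. If you simply want smaller particles, try halving the polymer concentration at 400 rpm.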